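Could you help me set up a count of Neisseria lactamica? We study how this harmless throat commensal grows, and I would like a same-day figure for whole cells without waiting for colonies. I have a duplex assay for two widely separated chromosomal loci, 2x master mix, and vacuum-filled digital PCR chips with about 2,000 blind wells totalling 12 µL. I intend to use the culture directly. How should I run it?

The most important choice is to get the bacteria into the wells before they touch the master mix. Their relative, the gonococcus, can lyse in alkaline PCR reagents. If yours does so in a tube, its loci drift apart and you record free DNA where there was a cell. Adding cells last and pipetting quickly merely shortens the contact. A cell that bursts inside its own well still gives both signals.

Here is the plan.

1. Check with dye that your chip accepts a second addition without flushing out the first.
2. Dilute the culture in fresh growth medium that does not inhibit your PCR, aiming for about 0.1 cells per well.
3. Draw in 2.5 µL of this suspension alone, containing roughly 250 colony-forming units. The wells should be only partly full.
4. Draw in 8 µL of cell-free mix containing your primers, probes and 5 µL of 2x master mix.
5. Seal with oil at once and cycle, starting with 10 minutes at 95°C.
6. Find the fractions of wells negative for locus A (qA), locus B (qB) and both (q0). Mean cells per well is ln[q0/(qA × qB)], which discounts chance pairings. Multiply by the number of wells and the dilution factor, then divide by the suspension volume in those wells.

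Validate against plates over a dilution series. Also spin some culture at 1,000 × g for 15 minutes and run the supernatant. It should show few double positives and about as many singles as the whole suspension. Extra singles in the suspension point to lysis during handling.

This approach has worked for cultured gonococci, but I do not know how sensitive your species is, and the size of any gain over very fast premixing is unsettled. A premixed chip run alongside will show what it means for your strain.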